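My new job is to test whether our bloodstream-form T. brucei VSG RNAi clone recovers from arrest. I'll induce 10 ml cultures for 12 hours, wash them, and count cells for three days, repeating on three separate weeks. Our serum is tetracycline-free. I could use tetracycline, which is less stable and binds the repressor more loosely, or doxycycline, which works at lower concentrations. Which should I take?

This switch has to work in both directions, so I need to think about how much trigger I add as well as which one. Whatever exceeds the requirement adds nothing to the response, but increases what may survive a wash and hold the switch on.

With either antibiotic, then, a generous dose could extend VSG knockdown and make me underestimate reversibility. Going low brings its own demand, since the arrest must be complete every week, or cells that never stopped will pass for recovering ones.

The chemistry would have led me to tetracycline, but the choice rests on how the two behave in these cells. Tetracycline arrests at about 2 ng/ml and reportedly fluctuates more between experiments, possibly because of solubility or permeability. Nobody has put a size on that difference. Doxycycline arrests reproducibly at 300 pg/ml and still comes out well enough for regrowth.

I'll take doxycycline and run 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml beside our routine induction. My working dose will be the lowest that reproduces the fully induced curve every time.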